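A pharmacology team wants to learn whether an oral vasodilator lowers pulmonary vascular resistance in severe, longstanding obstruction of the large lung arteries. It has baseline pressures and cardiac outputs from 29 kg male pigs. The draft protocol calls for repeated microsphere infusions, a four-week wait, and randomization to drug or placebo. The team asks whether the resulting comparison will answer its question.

**1. What would a hasty efficacy result get wrong?**

It would describe mild peripheral disease while claiming to describe severe proximal disease. Microspheres lodge in small vessels. Adding short silk pieces is unlikely to fix that, and autologous clot dissolves.

**2. How should the disease be induced?**

Use only 15 cm lengths of sterile size 0 silk, which stay in large arteries, probably because they tangle. Deliver them individually by forceful saline flush, typically 15–30 per sitting. Hold three weekly sittings, going left, right, left and leaving the right cranial lobe open. Finish when mean pulmonary artery pressure (mPAP) tops 40, 45 and 50 mmHg respectively. Declining output, mean systemic pressure below 60 mmHg or total occlusion ends a sitting early. Some pigs may still die.

**3. What should be established before randomization?**

Because the method has little independent confirmation, demonstrate central plugs and mPAP near 50 mmHg four weeks after induction ends. Resistance, calculated as (mPAP − left ventricular end-diastolic pressure) / cardiac output, should approach 10 Wood units. Interpret drug effects knowing that silk provokes inflammation and imperfectly mimics organized thrombus.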